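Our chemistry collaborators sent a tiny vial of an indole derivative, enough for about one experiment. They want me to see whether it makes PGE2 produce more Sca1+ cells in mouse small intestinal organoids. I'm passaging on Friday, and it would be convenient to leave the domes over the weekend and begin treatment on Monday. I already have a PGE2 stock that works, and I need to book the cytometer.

I must start dosing on Saturday. Plating triggers about three days of YAP activity, and by Monday an enhancer that depends on it could appear useless, even while PGE2 alone performs normally.

That means indole or vehicle on Saturday, fresh treatments with or without 500 nM PGE2 on Sunday, and cytometry on Monday. Enhancement means the indole consistently adds more Sca1+ percentage points with PGE2 than without it. Only high-dose melatonin supports this timing, so I'll include it at 500 µM and stain spare wells daily for nuclear YAP.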